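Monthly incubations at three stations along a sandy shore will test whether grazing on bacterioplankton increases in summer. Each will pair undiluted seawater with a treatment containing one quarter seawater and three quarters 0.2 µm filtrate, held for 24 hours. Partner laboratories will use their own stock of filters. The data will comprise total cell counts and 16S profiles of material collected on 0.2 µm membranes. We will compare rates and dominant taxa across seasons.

The design will allow for roughly one prokaryote in ten crossing the membrane. Until materials are identified, we will use a passage fraction f of 0.1, bounded by 0.01 and 0.23. Laboratories using polyethersulfone will adopt 0.12 (0.09-0.15).

Diluted bottles are expected to hold 0.25 + 0.75f of natural abundance, or about one third. Assuming one quarter would overstate grazing by around 0.35 per day, and differences in passage could masquerade as seasonal or station effects.

Each laboratory will consequently count source water, filtrate and all bottles at setup every month, including weakly stained cells. The ratio of filtrate to source counts will replace the provisional f, which cannot reliably be predicted from environmental conditions. Daily net growth, k, will be the natural logarithm of the final count over the measured initial count. Grazing will equal (diluted k − undiluted k)/0.75. An accompanying filtrate incubation will track growth in the diluent.

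For the profiles, we will also sequence filtrate cells caught on 0.1 µm membranes. Small organisms, including Pelagibacterales and some Actinobacteriota, escape preferentially, which distorts relative abundances more than the list of taxa.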